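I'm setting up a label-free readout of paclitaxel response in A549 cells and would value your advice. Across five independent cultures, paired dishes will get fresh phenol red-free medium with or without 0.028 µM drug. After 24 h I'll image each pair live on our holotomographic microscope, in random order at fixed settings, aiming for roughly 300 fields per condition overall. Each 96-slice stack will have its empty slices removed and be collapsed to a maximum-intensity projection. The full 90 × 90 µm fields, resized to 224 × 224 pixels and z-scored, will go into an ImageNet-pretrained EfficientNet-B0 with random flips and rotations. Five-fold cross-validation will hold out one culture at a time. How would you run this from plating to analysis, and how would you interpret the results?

Start by plating each pair from one suspension in imaging dishes, sparsely enough that controls stay subconfluent. After overnight attachment, add freshly diluted drug or matched vehicle, and stagger dosing so that imaging falls at 24 hours.

The cells most easily lost are the responders, because mitotically arrested cells round up and loosen. Image warm without washing, choose positions systematically, count floaters and check that stacks cover rounded cells. Plenty of affected cells should remain at 28 nM.

Unsegmented fields could let the network learn background, but shared medium, paired dishes and random order leave little that would track treatment across five cultures, compared with conspicuous rounding and multinucleation. Use one slice-removal rule throughout. Projection discards height and z-scoring discards absolute refractive index, but shape and nuclear texture survive at 0.4 µm per pixel.

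Run it as planned, choosing the stopping epoch within the training cultures, and report balanced accuracy and AUC for each held-out culture. I expect strong separation, with errors mostly in sparse fields or those containing normal mitoses. Read that as detection of paclitaxel's overall effect on morphology and cell density, bearing in mind that the score does not measure the fraction killed.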